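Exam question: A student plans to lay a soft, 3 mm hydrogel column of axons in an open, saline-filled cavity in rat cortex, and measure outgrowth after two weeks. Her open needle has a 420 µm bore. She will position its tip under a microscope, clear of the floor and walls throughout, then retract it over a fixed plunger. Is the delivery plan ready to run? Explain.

Model answer: A fragile structure is being carried between the mouth of a tube and a rigid stop. When such a tube penetrates a soft solid, a plug can enter and crush the contents. In deep implantation, brain tissue can do this even at 420 µm, compacting the axons before release, which is why those needles are covered with a sealed, slit sheath that is torn open at depth.

However, a plug forms only if the tip is driven through something solid. This tip crosses only air and saline, and touches neither floor nor walls. No tissue is forced into it, so a sheath would have nothing to exclude.

The plan is ready. She should position the open needle as described, keep the plunger still, and draw the needle back to lay down the column.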